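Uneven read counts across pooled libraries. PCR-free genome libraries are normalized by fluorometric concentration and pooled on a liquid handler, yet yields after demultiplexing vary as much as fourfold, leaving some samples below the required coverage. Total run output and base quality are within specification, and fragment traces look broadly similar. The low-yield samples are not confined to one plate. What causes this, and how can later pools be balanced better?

The likeliest cause is variable adapter ligation. Fluorometry measures all double-stranded DNA, but only fragments carrying both adapters sequence, and traces barely distinguish them.

Run adapter-specific qPCR on several high- and low-yield libraries:

- If qPCR concentration times pooled volume tracks read counts, normalize future pools by size-corrected qPCR, using triplicates at 1:10,000 and 1:20,000.
- If it doesn't, check the handler's mixing and accuracy with dye, and dilute libraries so transfers exceed 2 µL.
- If losses follow particular indexes, search the undetermined reads for sample sheet errors.

For the best balance, sequence an equal-volume pool shallowly, then repool with volumes inversely proportional to each library's read share. Your existing counts can likewise guide a top-up pool for the samples below coverage.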